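The live-cell reporter TORSEL forms puncta when mTORC1 is inhibited and its dephosphorylated, multimer-tagged 4EBP1 binds multimer-tagged eIF4E. The natural always-on control is 4EBP1 T37A/T46A/S65A/T70A (4A), which lacks the four major mTORC1 sites. However, the 4A reporter still gains puncta under Torin1 at low, medium and high expression in 293T cells, and it also responds in U2OS cells. Untreated 4A therefore underestimates the maximum signal, and a 4A counter-screen would reject Torin1 itself.

One or more of the other serines and threonines in 4EBP1 keep 4A from being fully on. Phosphorylation of these residues under direct or indirect mTORC1 control is a likely explanation, but it isn't established, and Torin1 might instead promote clustering by changing eIF4E availability.

Build your controls as follows.

1. For the always-on control, change every 4EBP1 serine and threonine to alanine, including the four major sites. This gives constitutive puncta and abolishes the Torin1 response. Mutating only the other serines and threonines leaves a wild-type response, so those substitutions alone do not force clustering. Replacing the RAIP docking motif with four alanines also gives constitutive puncta.
2. For an always-off control, the eIF4E-binding mutant Y54A/L59A works, forming no puncta even under Torin1. A reporter with aspartates at the four major sites is unresponsive at low and medium expression, but it responds mildly at high expression unless the other serines and threonines are also changed to alanine.
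3. Keep compounds that raise puncta in both wild-type and 4A cells, and confirm them by blotting endogenous phospho-S6K and phospho-4EBP1. A flat response from a saturated always-on control does not show that a compound acts through reporter phosphorylation.

The 4A response is known for the cytosolic reporter under Torin1, which also inhibits mTORC2. It isn't established for rapamycin, starvation, other cell types or other reporter designs. Don't assume that 4A is safe in those settings, and start with the full serine/threonine mutant. None of this rules out 4A as a translation inhibitor in other assays.

Results on the 4A response differ between labs, so check it in your own cells. Image wild-type, 4A and fully mutated reporters at matched fluorescence after 12 hours of vehicle or 50 nM Torin1, scoring puncta per cell and the percentage of cells with more than ten puncta.

Unless 4A matches a responsive, Torin1-treated wild-type reporter both with and without the drug, do not use it as your always-on control or to reject hits.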